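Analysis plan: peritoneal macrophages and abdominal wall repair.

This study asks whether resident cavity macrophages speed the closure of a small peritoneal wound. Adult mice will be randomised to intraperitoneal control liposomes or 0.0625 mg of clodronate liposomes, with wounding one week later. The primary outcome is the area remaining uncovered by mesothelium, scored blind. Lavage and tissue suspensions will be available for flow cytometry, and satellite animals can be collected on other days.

Treatment effects will be attributed to multi-tissue macrophage depletion unless restoring cavity macrophages rescues them. Even without neutrophilia, this dose eliminates most Kupffer cells and apparently some omental macrophages. Terminal counts alone are inadequate because recruited cells replenish the liver.

Lavage, liver and omentum will therefore be compared between arms 24 hours after injection, at wounding and at termination. Kupffer cells will be defined as F4/80-high and CD11b-intermediate, with TIM4 positivity reported separately. Control-level abundance accompanied by diminished positivity will be classified as replacement, recognising that later TIM4 acquisition can conceal some turnover.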